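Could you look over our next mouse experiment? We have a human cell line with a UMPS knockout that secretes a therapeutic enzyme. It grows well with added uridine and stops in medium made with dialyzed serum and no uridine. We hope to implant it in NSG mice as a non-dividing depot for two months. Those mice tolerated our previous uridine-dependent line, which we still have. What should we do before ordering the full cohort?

Measure the lowest uridine concentration that lets the new line divide, side by side with the line your mice tolerated. Mouse plasma contains micromolar uridine, so arrest at zero says little about an implant. Cells could expand with the knockout fully intact.

Wash both lines twice and seed duplicates in dialyzed-serum medium. Include zero uridine and twofold steps from 0.25 to 512 µM. Count live cells after several normal doubling times, and perform the experiment three times independently. Plot the counts, marking where each line first rises above its zero control and where it levels off.

If the new line responds at low micromolar levels, or well below its predecessor, assume the depot will grow and choose a more stringent line.

No threshold guarantees safety, so follow with a small pilot at the intended dose and site for the full two months, with immunocompetent controls and humane endpoints. Track inflammation and cell burden, calculating net doublings as log2(recovered/implanted). Finally, reculture recovered cells with and without uridine to distinguish escape from rescue.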